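When an outcome needs only part of a system's capacity, much of that capacity can vanish unnoticed. I've been reading about mice in which a receptor gene is deleted from some neurons. They can handle memory tasks normally although many cells in the relevant region have no receptor current, possibly because the others carry the load. Passing the task says little about how much is missing.

Now to this week's job.

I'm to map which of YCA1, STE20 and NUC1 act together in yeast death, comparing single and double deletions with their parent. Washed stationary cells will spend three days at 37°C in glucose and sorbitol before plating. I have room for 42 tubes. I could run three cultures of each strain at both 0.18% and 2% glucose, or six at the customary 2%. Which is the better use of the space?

Dying is the task my cells have to perform, and each deletion removes some of their means. Plenty of sugar might make the task so easy that they all succeed. I would then omit real contributors from the map, or call two genes redundant because only their double deletion showed anything. Six cultures would merely sharpen that mistake. The mouse workers can record from individual neurons, but with only colony counts I must make the test itself more discriminating.

Yeast killing is complete by about 10 mM (0.18%), and each of these single deletions protects by nearly three logs there. At 2% (110 mM), the parent dies to the same extent but the protection is undetectable, perhaps because individual pathways are bypassed.

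I'll take the two-dose design. First I'll titrate the parent and adjust the lower dose to the start of its plateau. Then I'll compare log protection at both doses, reporting anything lost at 2% as dose-dependent and leaving a pair unresolved if its double deletion nears full survival, since that ceiling can make independent genes seem to act together.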